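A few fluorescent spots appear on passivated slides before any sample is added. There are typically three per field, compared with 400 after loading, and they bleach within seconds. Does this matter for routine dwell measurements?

No, that is a good background for a passivated slide. Three spots against 400 is under 1%, and because they bleach within seconds, they are unlikely to pass your usual trace selection or shift a fitted dwell time.

If you want them gone, illuminate the field briefly before loading the sample. Otherwise, keep recording one blank field per slide and carry on. I would only revisit the cleaning and buffers if the count climbed into the tens, or if you began studying a rare, short-lived population of just a percent or two.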